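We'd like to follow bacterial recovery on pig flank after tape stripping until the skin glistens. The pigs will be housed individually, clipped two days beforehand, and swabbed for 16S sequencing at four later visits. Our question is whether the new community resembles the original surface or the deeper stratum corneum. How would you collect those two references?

Pen-mates licking the wounds would be most people's concern, but individual housing removes it.

I'd look at how far down the deeper reference goes. Wherever life is concentrated in a thin coating, removing the whole coating leaves mainly contaminants to sequence. Glistening skin has lost essentially all its stratum corneum, so a reference taken there could make you wrongly dismiss any resemblance to the deep community.

On human upper buttock, bacterial DNA can vanish from qPCR by about 15 strips, well before glistening, so about 10 serve for the baseline and 15 for the wound. That finding isn't consistent across labs, and pigs need their own calibration.

Measure 16S load after 0, 5, 10 and 15 strips, continuing if it stays high. Take your references from intact skin and from the last depth dependably above blank swabs, using separate patches on one flank. Make four wounds on the opposite flank, and swab a new one each visit.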